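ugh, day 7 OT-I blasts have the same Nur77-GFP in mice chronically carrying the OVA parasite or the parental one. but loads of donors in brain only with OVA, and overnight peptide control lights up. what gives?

Most likely a false negative from the reporter. In chronic infection, day 7 GFP in blasts can look the same with or without antigen. OVA-dependent brain accumulation is good evidence that they see it, and overnight peptide only shows that they can report a saturating signal.

Let division decide, since it accumulates all week. Label blasts with CellTrace Violet just before transfer into time-matched OVA and parental mice. On day 7, gate node donors by congenic marker and compare the percentage fully diluted, setting that gate on host CD8 cells. A reproducible excess with OVA shows recognition, though not where it happened. Non-draining nodes can be equally positive, so parental mice are your negative control.

Why GFP fails is uncertain:

1. GFP left from priming, or induced by infection itself, may hide a small increase. Rest blasts without peptide, in IL-7 or IL-15, until GFP approaches naive levels.
2. Few cells may have met antigen recently. Compare the GFP-high tail in brain against the same mouse's spleen, since sparse parental brain donors make a shaky baseline. Exclude blood cells with intravenous anti-CD45 three minutes before harvest.
3. You may have missed the peak, so also harvest on day two or three.

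To check, run blasts beside naive reporter and GFP-negative cells, with a four to six hour SIINFEKL titration from 1 pM to 10 nM. High starting GFP suggests carryover, while a low baseline and sensitive response favour the other causes.

You could also stain endogenous Nur77, which turns over faster, or image GFP near parasites. Keep tissue cold and digestion short, since released antigen can induce Nur77. Trust either readout only once it separates OVA from parental mice.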